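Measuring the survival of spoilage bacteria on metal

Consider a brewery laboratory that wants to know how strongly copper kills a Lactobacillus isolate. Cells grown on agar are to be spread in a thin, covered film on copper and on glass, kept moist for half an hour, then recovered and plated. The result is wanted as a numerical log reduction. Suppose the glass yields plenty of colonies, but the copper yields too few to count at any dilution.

The log reduction is R = log10(control count / copper count). When the denominator is too small to measure, the assay gives only a lower bound. Cutting the exposure leaves more survivors, but it also changes R and no longer answers the half-hour question.

The alternative is to start with more bacteria. Intuition suggests that they would protect one another, but with E. coli in wet films on metallic copper, the reduction after 30 minutes is not detectably smaller at about 10^9 cfu/mL than at 10^5. This has not been established for the brewery's isolate, and even E. coli results vary from one laboratory to another. For Lactobacillus, a denser inoculum is therefore something to try, using the following procedure.

First, fix the pre-culture method and collect the additional cells from more plates of the same agar. E. coli grown in liquid is harder for copper to kill than E. coli grown on agar, which illustrates how a convenient change of culture can masquerade as protection by density.

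Second, divide each of several replicate cultures into the customary suspension and a more concentrated one. If R stays constant, survivors rise in proportion to input, so a plate expected to bear one colony would bear about a hundred after a hundredfold increase.

Third, expose both suspensions in the same session, with identical volumes, covers, temperature and humidity. Include glass controls for each. Select one contact time short enough that even the lighter inoculum leaves a countable number.

Fourth, calculate R for every replicate and compare the densities. A separation greater than the replicate scatter shows that density matters for this isolate, so the dense result cannot stand in for the dilute one.

In that event, keep the customary inoculum and report the kill at a shorter, stated time. Where the values agree, run the half-hour test with the concentrated suspension and document the change.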